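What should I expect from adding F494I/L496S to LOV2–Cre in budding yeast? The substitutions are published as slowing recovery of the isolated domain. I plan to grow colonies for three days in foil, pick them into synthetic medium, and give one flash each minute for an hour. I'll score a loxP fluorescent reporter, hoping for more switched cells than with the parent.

**Best answer:** You're picking mutations for one effect and counting on everything else staying put. Residues often do double duty, though. Removing the last residue of a 14-3-3 docking motif reduces its affinity, but also impairs its phosphorylation, so cells show a misleadingly large effect.

Your substitutions may similarly affect both recovery and the fold that keeps Cre inactive, although that mechanism is unproven. Three days of irreversible excision could give you plenty of switched cells, which you would mistake for better light sensitivity.

Expect raised dark activity. It's common among recovery mutants of this fusion, including yours. Other labs have had mixed results, so check by carrying unlit mutant and parent cultures through the entire schedule. Report their converted fractions separately, and try several variants so that you can discard leaky or unresponsive ones. For any that pass, compare pulses 10 and 60 seconds apart against the parent, because the fusion may gain far less lifetime than the isolated domain does.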